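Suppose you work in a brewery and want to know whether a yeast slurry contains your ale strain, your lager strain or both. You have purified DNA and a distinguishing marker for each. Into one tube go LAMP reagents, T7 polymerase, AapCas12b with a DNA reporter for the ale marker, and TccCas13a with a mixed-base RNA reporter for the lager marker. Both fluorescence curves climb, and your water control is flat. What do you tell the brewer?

Tell the brewer you need one more tube. Put plenty of pure ale DNA into the full mixture and watch the lager channel against a blank.

Why? You learned that Cas12 cuts DNA and Cas13 cuts RNA, but AapCas12b, once switched on, can also cut many RNA reporters. Pure ale yeast could therefore look like a mixed culture. Water never switches the enzyme on, so your flat control settles nothing. Experience with this pair varies between labs, and nobody knows why, which is the reason you test yours.

If the lager channel stays flat, keep TccCas13a. If it climbs, take advantage of the RNA that AapCas12b spares, which is poly(U). Read lager with HheCas13a and poly(U), and read ale with poly(T). Screen primers and guides before you commit, because HheCas13a may give no useful one-pot signal. TccCas13a is then fit only for an internal control, such as a general yeast marker, where ale DNA already proves the sample valid. Finish by running no target, each target alone and all combinations.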